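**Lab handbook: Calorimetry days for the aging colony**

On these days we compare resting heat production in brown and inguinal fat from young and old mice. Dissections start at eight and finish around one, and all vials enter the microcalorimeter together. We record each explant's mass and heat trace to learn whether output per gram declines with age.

Basal heat in these explants withstands hours in warm nutrient medium but falls after hours on ice. Even in BIOPS, chilled brown fat can lose about half despite rewarming.

1. Put pieces directly into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Keeping them there makes cooling unnecessary.
2. Load within six hours, because longer waits are unvalidated.
3. Alternate ages during dissection, so that waiting time cannot mimic aging.
4. Weigh each piece and add assay DMEM equal in µL to 200 minus its mass in mg, to keep oxygen availability comparable.
5. Seal and allow about 45 minutes for the signal to settle. Compare blank-subtracted heat per gram over a shared window before any plateau, which would understate output.
6. Include comparable, freshly cut tissue and calculate each depot's held-to-fresh basal ratio with a confidence interval. Evidence is sparse, so small losses are possible.
7. Never substitute an isoproterenol test for step 6, because tissue with a depressed baseline still responds strongly.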